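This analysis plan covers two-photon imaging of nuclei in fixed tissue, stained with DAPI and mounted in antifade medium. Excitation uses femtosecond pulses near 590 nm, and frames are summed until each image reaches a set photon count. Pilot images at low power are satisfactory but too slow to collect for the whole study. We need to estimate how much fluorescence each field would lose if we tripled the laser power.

The usual calculation assumes cubic bleaching and predicts 27-fold faster fading, but that exponent comes from other dyes. For DAPI mounted and excited this way, we will assume a bleaching exponent b above 1 but at most 2, and a signal exponent s near 1.7 before saturation. Fading should accelerate by 3^b, or 3–9 times. Because fewer frames are needed, bleaching at equal counts changes by 3^(b−s), or about 0.5–1.4 times. Since the evidence is thin, we will budget for the upper end and measure signal and fading on fresh fields at three powers.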